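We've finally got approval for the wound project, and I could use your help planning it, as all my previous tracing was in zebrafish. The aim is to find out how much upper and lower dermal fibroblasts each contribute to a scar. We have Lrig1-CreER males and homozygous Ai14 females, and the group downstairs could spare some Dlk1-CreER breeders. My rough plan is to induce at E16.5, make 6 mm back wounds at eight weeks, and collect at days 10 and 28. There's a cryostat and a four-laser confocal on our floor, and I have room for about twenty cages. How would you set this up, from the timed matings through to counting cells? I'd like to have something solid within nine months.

Your plan is sound. Take the Dlk1 breeders and run both crosses in parallel, because Lrig1 alone won't separate the layers. Sparse induction misses many upper cells, while efficient induction also labels reticular fibroblasts.

1. In months 1 and 2, cross heterozygous males of each driver to Ai14 females and check plugs each morning (E0.5). Half the pups will carry Cre, so aim for six to eight staggered litters per driver.
2. At E16.5, give one tamoxifen dose, piloting around 50 mg/kg with 25 mg/kg progesterone. Half that tamoxifen can suffice for Lrig1. Delivery often fails, so have foster mothers ready and approval for caesarean rescue at E19.5.
3. Check the first litters at P2 and eight weeks. In adults, Dlk1 label should stay in lower dermis and fat. Efficient Lrig1 induction labels upper dermis, dermal sheath and some epithelium, plus reticular fibroblasts and occasional cells in the fat, so don't reject mice for deep label.
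4. In months 4 to 6, wound six to eight mice per driver per time point, with analgesia and balanced sexes. Use pink telogen skin, since hair cycle affects healing. Include about three wounded oil-only controls per driver, and keep the punched skin as each mouse's baseline.
5. Bisect wounds, fix in 4% PFA for two to four hours at 4°C, sink in 30% sucrose and cut at 12 to 20 µm. Stain for PDGFRα, αSMA and nuclei, using native tdTomato fluorescence.
6. In months 6 to 8, count three to five central sections per wound, blinded. Score the labelled fraction of fibroblasts in upper and lower scar, treating each mouse as one replicate. Report baseline labelling efficiency by layer alongside, counting sheath separately, as the drivers will differ. If baseline reticular label is substantial, Lrig1-traced scar cells cannot all be credited to the upper dermis.

That leaves a month spare. If cages or Dlk1 breeders run short, prioritise day 28, which answers the scar question. Photograph wounds regularly and tattoo reference points around them, because they contract to surprisingly elusive scars. Splinting gives more granulation tissue, but changes the mechanics, so I'd start without it.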